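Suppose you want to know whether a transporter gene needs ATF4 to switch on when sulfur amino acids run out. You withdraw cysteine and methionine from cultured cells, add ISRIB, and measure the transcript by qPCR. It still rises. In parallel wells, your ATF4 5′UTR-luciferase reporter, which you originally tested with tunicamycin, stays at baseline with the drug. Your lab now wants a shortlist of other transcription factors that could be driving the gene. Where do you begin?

Blot for endogenous ATF4 in the starved, drug-treated cells before you list any candidates. The whole search assumes that ATF4 was removed. Under this starvation, however, ISRIB can erase reporter induction and leave an intermediate amount of protein, which might be driving your transporter.

Why didn't the tunicamycin test protect you? Agreement under ER stress applies to ER stress. Starvation gives the reporter a smaller rise, with little room to display a residual response, and the construct misses ATF4's own transcription and turnover. We don't know which explanation matters most, and the evidence comes from one cell line at one dose, so check your own cells.

Harvest fed, starved and tunicamycin-treated cultures, each with and without ISRIB, taking both readouts together. Inspect the fold induction. Then, for each readout separately, divide the drop caused by ISRIB by the rise caused by stress, provided that rise is well above noise. If the band remains above the fed level, your qPCR has not shown ATF4 independence. Deplete ATF4 directly before looking elsewhere.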